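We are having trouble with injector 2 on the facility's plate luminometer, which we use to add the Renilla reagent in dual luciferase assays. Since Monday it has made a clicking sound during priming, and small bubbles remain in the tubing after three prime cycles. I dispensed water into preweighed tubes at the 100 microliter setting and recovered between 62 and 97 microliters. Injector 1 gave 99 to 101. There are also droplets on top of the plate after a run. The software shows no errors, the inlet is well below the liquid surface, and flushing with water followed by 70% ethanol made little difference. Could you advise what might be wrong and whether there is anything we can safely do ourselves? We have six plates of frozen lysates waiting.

Injector 2 is most likely drawing air through a loose fitting or cracked inlet tube. A partly blocked or misaligned tip is next, followed by a worn syringe seal, valve or drive. The software generally won't detect inaccurate delivery. Keep the lysates at minus 80 °C, since this variation would spoil normalization.

With the facility manager's agreement, try the following:

- Watch where bubbles first appear while priming with water. If they start before the pump, reseat the fittings finger-tight and replace damaged tubing. Bubbles starting in the syringe suggest its seal or valve.
- Check for a straight stream, if the tip is accessible. If it sprays, soak it in warm water or replace it as the manual directs, without poking it with wire.
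- With the power off, wipe splashes from the plate carrier, and ask staff to inspect the optics.

Then weigh ten 100 microliter dispenses, looking for about 98 to 102 mg each, without bubbles or splashes. If clicking or scatter persists, stop and request service, quoting your measurements.

Meanwhile, use another luminometer, or add firefly reagent by multichannel pipette with consistent timing and inject Renilla reagent through injector 1. Ask first, because residual quencher can suppress later firefly readings and needs thorough cleaning. Test with spare lysate before thawing a plate.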